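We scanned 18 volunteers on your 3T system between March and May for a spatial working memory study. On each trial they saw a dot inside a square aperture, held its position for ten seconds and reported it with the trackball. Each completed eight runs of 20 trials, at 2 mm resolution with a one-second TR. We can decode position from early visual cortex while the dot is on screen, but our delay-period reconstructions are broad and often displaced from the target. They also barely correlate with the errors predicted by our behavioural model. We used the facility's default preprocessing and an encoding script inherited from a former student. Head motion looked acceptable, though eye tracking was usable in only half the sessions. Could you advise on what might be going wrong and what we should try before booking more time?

My best bet is a weak delay signal combined with a model trained on visual responses, which may transfer poorly to memory. I'd hold off booking and work through these in order:

1. Check what the script trains on. Train and test within the delay, leaving one run out and averaging roughly 8 to 12 seconds after dot offset, shortened if trackball responses intrude. Improvement would point to poor transfer. Plot decoding at every TR to expose timing errors.
2. Inspect preprocessing. Use unsmoothed, native-space data, z-scored within runs, and try V3AB and intraparietal sulcus alongside V1 to V3.
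3. Simulate known positions through the script at realistic noise levels. With 160 trials, keep the basis small and regularise. Displacement toward the centre often reflects noise or uneven coverage, while scattered peaks suggest noise alone.
4. In the sessions with usable tracking, test whether gaze predicts displacement, since eye movements shift the retinal position.

The weak behavioural correlation may mean little, because decoding error usually dwarfs behavioural bias. Simulate your predicted effect to see whether it's detectable, and compare decoded errors with actual reports after removing each target's mean error. If your behavioural model assumes one prototype per quadrant or corner, it may also miss attracting regions along the square's edges. That may not apply with your timing, so check its predictions against a smoothed map of the pooled trackball errors, and use the map instead if they clearly disagree.

If reconstructions stay poor, try quadrant classification against shuffled labels. If you then rescan, pilot two or three people with retinotopic mapping, reliable eye tracking and twice the trials. Send us the script and one participant's data and timing files first.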